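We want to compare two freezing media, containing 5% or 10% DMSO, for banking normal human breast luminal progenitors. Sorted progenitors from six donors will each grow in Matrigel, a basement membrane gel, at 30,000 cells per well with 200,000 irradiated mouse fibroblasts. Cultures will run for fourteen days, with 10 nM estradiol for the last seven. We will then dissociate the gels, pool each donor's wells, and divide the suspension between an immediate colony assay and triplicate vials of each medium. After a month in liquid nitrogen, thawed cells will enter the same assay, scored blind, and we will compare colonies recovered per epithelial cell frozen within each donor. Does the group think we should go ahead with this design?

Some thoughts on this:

Fourteen days in Matrigel is long enough for some luminal progenitors to differentiate, so will there be enough colony-forming cells left to freeze? Colony assays are commonly run on freshly sorted cells, whereas these will be a cultured mixture. Still, basement membrane gel with fibroblast support maintains progenitor activity. If a well returned only its original 30,000 epithelial cells and just one in fifty formed a colony, that would give 600 colonies before any pooling. The immediate assay will also show what each donor actually starts with.

Could the mouse fibroblasts distort the result? They initially outnumber the human cells nearly seven to one, and irradiation stops division without removing them. A total cell count would therefore mislead, but the denominator here is epithelial cells. Both media also receive the same suspension, so any error in that count cancels in the ratio between them. Surviving feeders cannot form colonies themselves, and any unequal carryover should matter little in an assay that supplies its own growth support.

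What about the estradiol and the dissociation? Either might alter which cells are present or how well their membranes tolerate freezing. However, both come before the split, so neither can give one medium a better starting population. The answer will apply to progenitors cultured this way, which are the cells being banked. Counting colonies per cell frozen also captures cells lost during thawing, which counting per surviving cell would hide.

Are six donors enough, given how much human tissue varies? Each donor supplies both conditions, so differences in baseline cloning efficiency largely drop out. Triplicate vials average down handling noise, leaving six independent paired comparisons. That could miss a slight advantage, but it should reveal a large, consistent one, which is what would drive the choice of medium.

I am fairly confident that this design will give a fair comparison of 5% and 10% DMSO, and I think the group should go ahead as planned.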